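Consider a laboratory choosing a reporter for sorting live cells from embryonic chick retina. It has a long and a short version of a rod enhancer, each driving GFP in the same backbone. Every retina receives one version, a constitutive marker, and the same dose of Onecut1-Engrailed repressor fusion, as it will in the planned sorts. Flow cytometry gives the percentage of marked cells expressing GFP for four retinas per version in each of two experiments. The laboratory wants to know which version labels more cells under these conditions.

A hasty comparison of total green cells would confuse reporter performance with electroporation efficiency. Expressing the count as a percentage of marked cells deals with that, and an ordinary two-group analysis can follow.

It is worth recalling when more is needed. If a repressor fusion is compared with the repressor domain alone, even unrelated enhancers may rise, sometimes around two- to fourfold, although that estimate rests on limited evidence. A claim of specific induction then requires the candidate's fold change to clearly exceed that of an enhancer from an unrelated cell type.

Here, however, every retina receives the same fusion at the same dose. No change of effector separates the groups, and nobody is claiming that blocking Onecut1 specifically induces either version. Whatever the fusion contributes to labeling will also be present during sorting. An unrelated reference is therefore unnecessary, and the analysis proceeds as follows.

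1. Gate on single, live, marker-positive cells, and apply the same GFP threshold to both versions within each experiment.
2. Calculate 100 × (cells positive for both GFP and marker) / (marker-positive cells) for each retina. The retina is the biological replicate.
3. Plot these percentages, looking for saturation or samples with too few marked cells to count reliably.
4. Compare the versions in a linear model of log percentages, with experiment as a blocking factor.
5. Back-transform the difference to obtain the long-to-short ratio and its confidence interval, and check that both experiments agree in direction.

If the interval lies above 1, the long version labels more cells, and if it lies below 1, the short version does. An interval spanning 1 leaves the ranking unresolved. The conclusion applies to retinas expressing this fusion, which is exactly what the laboratory needs to know.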